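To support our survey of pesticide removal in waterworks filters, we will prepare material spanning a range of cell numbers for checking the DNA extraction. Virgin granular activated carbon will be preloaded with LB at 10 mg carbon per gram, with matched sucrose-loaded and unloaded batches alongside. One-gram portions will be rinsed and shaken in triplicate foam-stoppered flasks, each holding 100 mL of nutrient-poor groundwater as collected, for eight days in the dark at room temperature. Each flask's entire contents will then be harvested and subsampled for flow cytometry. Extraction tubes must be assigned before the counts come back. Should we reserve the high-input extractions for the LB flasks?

Let's start with what each flask can support. We add 10 mg of substrate carbon, whereas 100 mL of groundwater might bring a million to ten million cells and some micrograms of usable carbon. If a third of the substrate becomes biomass at roughly 100 fg of carbon per cell, we get about 3 × 10¹⁰ cells. The unloaded flasks should stay orders of magnitude below that.

Sucrose supplies the same carbon, but 3 mg of biomass carbon also needs around 0.6 mg of nitrogen and 60 µg of phosphorus. We have no water analysis, so let's guess 10 µg of phosphorus per litre. That gives us 1 µg per flask, enough for about 5 × 10⁸ cells, or a few times more if they economise. LB brings its own nitrogen and phosphorus in peptides and yeast extract, so it largely escapes that ceiling.

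Could the carbon hold the LB too tightly? Some peptides will stay in pores that bacteria cannot enter, and rinsing will remove some phosphate. However, small polar components desorb, and even a tenth of the load would support about 3 × 10⁹ cells. Sucrose faces adsorption and rinsing losses too. Phosphate leaching from the carbon could narrow the gap, but it would feed both treatments and gives us little reason to expect a reversal.

We also need oxygen and time. Complete oxidation would take about 27 mg of oxygen, which shaken, foam-stoppered flasks can easily supply over eight days. Ten to fifteen doublings fit comfortably into that period, even after a lag. Finally, it matters little to the total whether cells grow on the grains or in the water, because we harvest both.

The risk that another treatment substantially outgrows LB is small, although the size of its lead depends on our phosphorus guess. We should go ahead and reserve the high-input extractions for the LB flasks.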